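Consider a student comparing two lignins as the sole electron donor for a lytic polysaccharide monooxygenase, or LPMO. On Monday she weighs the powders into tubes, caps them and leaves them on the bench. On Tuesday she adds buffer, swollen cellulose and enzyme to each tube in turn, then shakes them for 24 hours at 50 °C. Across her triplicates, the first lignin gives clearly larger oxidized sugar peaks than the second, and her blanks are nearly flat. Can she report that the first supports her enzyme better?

You might hesitate over that night on the bench, so let us recall when waiting causes trouble. Lignin seems to pass electrons to the enzyme through small dissolved phenolics. If it is the only donor, and it spends a day in warm buffer with cellulose before the enzyme arrives, the yield can fall. Soaking and washing it can leave very little activity at all. The evidence is thin and laboratories disagree, so if you ever need such a wait, check it against freshly mixed tubes.

Now, what was in her tubes on Monday night? They contained only dry powder. Her lignin met the buffer, cellulose and enzyme together on Tuesday, so there was no soak to worry about. Weighing ahead is perfectly good practice.

She can therefore analyze the run as usual. She sums the oxidized peak areas, subtracts each lignin's no-enzyme blank, and compares the means and their spread. And yes, she can report that the first lignin supports more cellulose oxidation by her enzyme under these conditions.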